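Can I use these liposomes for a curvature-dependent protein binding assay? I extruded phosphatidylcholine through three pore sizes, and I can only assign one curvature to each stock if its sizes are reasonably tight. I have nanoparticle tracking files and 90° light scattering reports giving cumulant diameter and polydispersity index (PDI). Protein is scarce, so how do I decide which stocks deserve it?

Tracking data come from counting individual liposomes, whereas scattering data favour the bright ones. Even so, don't convert your counts to thin-shell intensities. The means won't generally match better, and relative variance typically ends up around 40% below PDI, so a stock of mixed curvatures could pass.

Get number fractions pᵢ at diameters dᵢ by iterative maximum likelihood. Check m = Σpᵢdᵢ against your cumulant diameter, then RV = Σpᵢ(dᵢ − m)²/m² against PDI. Prefer stocks where both widths are below the customary 0.1, remembering that this empirical check cannot guarantee the true spread.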